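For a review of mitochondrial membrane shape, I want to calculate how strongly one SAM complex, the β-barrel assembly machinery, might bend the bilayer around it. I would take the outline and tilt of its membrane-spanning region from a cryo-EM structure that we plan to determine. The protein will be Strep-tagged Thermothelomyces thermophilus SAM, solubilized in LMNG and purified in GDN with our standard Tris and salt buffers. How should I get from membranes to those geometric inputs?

Your calculation depends most on which particle you image. With those detergents and standard buffers, T. thermophilus SAM yields artificial dimers. Their outline, and any angle between the two halves, would give you curvature inputs that reflect the purification.

Put 200 mM arginine into the solubilization buffer and keep it there through the Strep-Tactin wash and elution. For this complex, that moves the population toward single copies. Bring the buffers to pH 8.0 after adding it, and work at 4 °C. Extract with 2% LMNG for 1.5 hours, wash in 0.02% GDN, and elute in wash buffer containing 2.5 mM desthiobiotin. You can drop arginine for size exclusion in GDN.

Concentrate to roughly 5–6 mg/mL. Since the shift need not be complete, measure the remaining dimer by blue-native PAGE, a gel method for sizing intact assemblies. Use an SDS gel to confirm that no subunit is missing.

When whole single complexes are the main species, collect images, set aside any paired particles, and take your outline and tilt from the single-complex map.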